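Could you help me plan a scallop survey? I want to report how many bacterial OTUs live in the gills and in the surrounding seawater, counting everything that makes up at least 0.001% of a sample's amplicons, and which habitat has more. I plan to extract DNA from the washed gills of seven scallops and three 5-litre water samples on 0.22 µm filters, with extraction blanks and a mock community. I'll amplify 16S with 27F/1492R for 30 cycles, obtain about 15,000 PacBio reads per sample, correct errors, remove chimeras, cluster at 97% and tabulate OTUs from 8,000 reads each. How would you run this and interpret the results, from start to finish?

Start by comparing your threshold with your depth. An OTU at 0.001% contributes one amplicon in 100,000, so 8,000 reads give it only about an 8% chance of appearing, and error correction often discards singletons. A 95% chance of seeing it once takes roughly 300,000 reads. Seawater usually has a long tail of rare taxa, while gills are often dominated by a few, so the undercount will be unequal.

The primers also amplify chloroplast 16S from phytoplankton and can pick up host DNA, so even 8,000 bacterial reads is not assured. Washing, meanwhile, strips mucus-associated residents along with seawater cells, and fresh water could lyse marine bacteria. Use sterile filtered seawater, include it as a blank, and describe the gill community as what remains after washing.

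As planned, you will probably find more OTUs in seawater, but you cannot report the number above 0.001% or the true size of the gap. To keep that threshold, pilot the off-target fraction, then aim for roughly a million bacterial reads per sample, probably with short amplicons, from well over 100,000 template copies. Extract both habitats alike, denoise, remove chimeras, organelle and host reads, check contaminants against blanks and spurious OTUs against the mock, then cluster and apply the cutoff. Counts near it will remain approximate. If you keep the PacBio plan, raise the threshold to about 0.1%, or eight expected reads, and separately report observed OTUs per 8,000 reads with rarefaction curves and coverage. The habitat ranking may differ between thresholds.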